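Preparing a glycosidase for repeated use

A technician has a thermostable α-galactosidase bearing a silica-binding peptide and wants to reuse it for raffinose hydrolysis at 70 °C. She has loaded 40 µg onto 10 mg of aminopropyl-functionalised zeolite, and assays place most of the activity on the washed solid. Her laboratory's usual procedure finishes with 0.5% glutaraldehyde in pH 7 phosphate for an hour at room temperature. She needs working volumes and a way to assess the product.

The amount of crosslinker required depends on what it can react with. On bare zeolite, a peptide-bound enzyme can be secured only through bonds to other protein molecules. A short, cold, mildly acidic treatment may then require about 10% glutaraldehyde to prevent leaching.

This support, however, carries aminopropyl groups. Each enzyme lies beside many surface amines and can be coupled directly to the particle, without an extensive protein network. The customary 0.5% is therefore the right starting point, and a much stronger solution would add a needless risk of inactivation. The technician proceeds as usual.

1. Wash the loaded solid in 50 mM phosphate, pH 7. Avoid Tris and glycine, whose amines consume the reagent. Measure starting activity and reserve a small untreated sample.
2. Calculate the stock volume as final volume multiplied by desired concentration, divided by stock concentration. For 200 µL at 0.5%, combine 4 µL of 25% glutaraldehyde with 196 µL of buffer in a fume hood.
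3. Resuspend the solid in this solution and mix gently for one hour at room temperature.
4. Collect the particles and wash them three times with 1 mL of buffer.
5. Check attachment by exposing treated and untreated portions to an eluent, such as 1 M betaine at pH 6, for three five-minute rounds. The check is informative only if the untreated portion releases enzyme, so a modified surface may call for a different eluent.
6. Assay the liquids and solids, and compare their sum with the starting value. A deficit suggests inactivation or impaired substrate access.
7. Follow raffinose hydrolysis through successive reactions at 70 °C, with the untreated material as a reference.

If the treated particles retain their enzyme and give useful conversion, the preparation is ready for routine work.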